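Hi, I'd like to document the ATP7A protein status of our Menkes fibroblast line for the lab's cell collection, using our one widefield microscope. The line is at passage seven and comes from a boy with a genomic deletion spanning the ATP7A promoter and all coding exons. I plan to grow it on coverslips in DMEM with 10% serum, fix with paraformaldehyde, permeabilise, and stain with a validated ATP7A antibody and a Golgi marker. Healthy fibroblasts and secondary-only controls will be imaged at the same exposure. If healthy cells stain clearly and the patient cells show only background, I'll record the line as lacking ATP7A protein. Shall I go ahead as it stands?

Your reading requires that a blank image means absent protein, so the question is whether these cells could contain ATP7A and still look empty. The strongest way for that to happen involves copper. Menkes fibroblasts accumulate it, and raised copper moves ATP7A from the trans-Golgi network to vesicles and the plasma membrane. A mutant protein present at a low level could then be spread thinly enough to disappear into widefield background, while healthy cells still showed a bright perinuclear patch. A truncated protein missing the epitope could mislead you in the same way.

Both explanations need a gene that can make some protein, though. ATP7A is X-linked, and your patient's single copy lacks the promoter and every coding exon. There is no template for a dispersed, truncated or alternatively spliced product, and seven passages cannot restore one. The microscope's detection limit therefore matters little, because the staining is confirming what the genotype already predicts.

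A technical failure could also give a blank, but clear staining in healthy fibroblasts shows that the antibody and fixation work, and the Golgi marker shows that the patient cells were permeabilised and in focus. Matched exposures and secondary-only controls give you a fair measure of background. Cross-reaction with ATP7B, bleed-through from the Golgi channel, or a mix-up with a healthy line would add signal, so none would lead you to record a false absence under your rule.

I see very little risk of mislabelling the line, so go ahead as planned. If the healthy cells stain clearly and the patient cells show only background, you can record it as lacking ATP7A protein, consistent with its deletion.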